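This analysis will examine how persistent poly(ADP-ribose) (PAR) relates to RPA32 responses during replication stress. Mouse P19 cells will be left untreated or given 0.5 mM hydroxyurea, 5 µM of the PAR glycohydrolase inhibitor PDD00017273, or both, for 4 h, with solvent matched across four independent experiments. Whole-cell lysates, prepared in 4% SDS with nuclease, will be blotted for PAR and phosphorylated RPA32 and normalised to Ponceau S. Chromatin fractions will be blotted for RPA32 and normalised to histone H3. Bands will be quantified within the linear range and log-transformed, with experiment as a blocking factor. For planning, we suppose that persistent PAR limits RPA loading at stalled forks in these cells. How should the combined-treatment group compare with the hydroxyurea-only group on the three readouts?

The signals begin at forks stalled by hydroxyurea, where exposed single-stranded DNA recruits RPA and PARP activity produces PAR. Inhibiting the glycohydrolase slows PAR removal, so polymer accumulates on proteins. Under the stated supposition, less RPA loads and more remains soluble. Since RPA32 is phosphorylated mainly while bound to DNA, less of it should also become phosphorylated.

At harvest, PAR could be degraded or newly made, and RPA32 could lose its phosphates. Erasing the difference would require appreciable enzyme activity after lysis, but 4% SDS rapidly denatures these enzymes and recovers both soluble and chromatin-bound proteins. It also largely inactivates the nuclease, which mainly affects viscosity and can be remedied by shearing. On the gel, PAR spreads into a smear, and some very large or free polymer escapes measurement. Those losses are likelier to understate the increase than reverse it. The whole smear should be integrated, with Ponceau S providing a denominator insensitive to these modifications.

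The chromatin sample takes a slower route, during which RPA could wash off or soluble RPA could be carried into the pellet. Either would have to be extensive, or strongly treatment-dependent, to conceal the effect. RPA binds single-stranded DNA very tightly, so prompt, matched, cold extraction should retain the loaded pool while discarding the unloaded pool, as intended. Histone H3 stays in the pellet and tracks chromatin recovery. Only a small share of it is likely to be modified enough to leave its usual band.

Compared with hydroxyurea alone, the combined treatment should therefore give higher PAR, lower phosphorylated RPA32 relative to Ponceau S, and lower chromatin RPA32 relative to H3. The corresponding log differences should be positive, negative and negative. Both RPA readouts may remain above untreated levels, because limiting loading need not abolish it.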